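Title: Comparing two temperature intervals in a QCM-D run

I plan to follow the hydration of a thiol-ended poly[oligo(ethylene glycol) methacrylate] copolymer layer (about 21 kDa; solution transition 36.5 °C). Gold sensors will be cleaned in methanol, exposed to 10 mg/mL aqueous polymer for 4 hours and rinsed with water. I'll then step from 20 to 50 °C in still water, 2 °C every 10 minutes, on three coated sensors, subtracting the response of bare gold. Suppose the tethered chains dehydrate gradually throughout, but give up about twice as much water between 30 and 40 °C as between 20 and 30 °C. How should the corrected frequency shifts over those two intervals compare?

The corrected frequency should rise over both intervals, and the rise from 30 to 40 °C should be roughly twice that from 20 to 30 °C.

QCM-D senses the polymer together with the water that moves with it. As the chains dehydrate, this coupled mass falls and the frequency goes up. For a thin layer of 21 kDa chains, the shift is approximately proportional to the mass lost, so twice the water gives about twice the shift. The layer is soft, so the ratio need not be exactly two, and dissipation should fall as it becomes more compact. Subtracting bare gold removes the crystal's own temperature response and the effects of water's changing viscosity and density.

Chains leaving the surface would also raise the frequency, but they would have to leave in appreciable numbers to alter this comparison. Gold–thiolate attachment is generally stable in water at these temperatures, and each interval lasts only about 50 minutes. The rinse removes loosely held polymer beforehand, and warming makes water a poorer solvent for the chains, which discourages them from dissolving away. Both intervals also end at or below 40 °C, so the hottest part of the run cannot affect them. Detachment is therefore too unlikely to change the prediction.

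Expect a continuous upward trend, with an average slope about twice as steep across the interval containing the 36.5 °C solution transition.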